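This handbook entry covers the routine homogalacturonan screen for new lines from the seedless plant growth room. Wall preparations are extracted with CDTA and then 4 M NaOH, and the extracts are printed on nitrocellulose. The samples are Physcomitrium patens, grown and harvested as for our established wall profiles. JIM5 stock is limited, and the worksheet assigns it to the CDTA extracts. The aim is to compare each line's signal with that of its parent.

An antibody can report only what a solvent has released, and the solvent that releases pectin depends on lineage. In spikemosses, pectin epitopes emerge mainly in NaOH, so JIM5 and the other pectin antibodies must go on that extract. Physcomitrium is a true moss, whose pectin is released more readily by CDTA. The worksheet's conventional allocation is therefore right.

1. Extract equal masses of wall from each line and its parent, so that signals have a common basis.
2. Print replicate dilutions of the CDTA extracts on one membrane, so that all samples are developed alike.
3. Probe these with JIM5 as usual. There is no need to spend it on NaOH for this screen, because the main signal is in CDTA.
4. Process a second membrane without primary antibody to reveal background binding.
5. Subtract background and divide each line's signal by the parent's at the same unsaturated dilution, because saturated spots conceal differences.
6. Report relative CDTA-extractable JIM5 signal, since antibody binding is semi-quantitative and does not give pectin mass.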